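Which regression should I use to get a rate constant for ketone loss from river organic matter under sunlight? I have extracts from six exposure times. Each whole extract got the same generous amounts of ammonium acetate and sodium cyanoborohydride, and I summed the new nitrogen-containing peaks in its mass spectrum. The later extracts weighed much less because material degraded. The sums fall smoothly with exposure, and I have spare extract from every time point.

Check your dosing before fitting anything. Fixed reagent amounts with shrinking samples mean that later extracts probably received more equivalents. Labeling can decline past an optimum, by roughly half at a fivefold overdose, so your preparation could have created or steepened the curve. That behavior is poorly understood and not widely tested, but you can check it directly.

For each extract, calculate millimoles of oxygen as milligrams × oxygen fraction / 16, and divide your reagent amounts by it. Then treat 2 mg portions of early and late material with 2/0.4, 10/2 and 50/10 equivalents of ammonium acetate/cyanoborohydride, alongside replicate reagent-free controls. Find where nitrogen-containing signal and extracted nitrogen both peak, and redo every time point at the appropriate dose for 48 hours. If labeling stays weak, lengthen all reactions equally, accepting poorer carbon recovery.

If the decline survives, scale for the organic matter remaining and fit an exponential if the shape supports it. Call the constant apparent, because conversion is incomplete, may vary among samples, and includes any aldehydes.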